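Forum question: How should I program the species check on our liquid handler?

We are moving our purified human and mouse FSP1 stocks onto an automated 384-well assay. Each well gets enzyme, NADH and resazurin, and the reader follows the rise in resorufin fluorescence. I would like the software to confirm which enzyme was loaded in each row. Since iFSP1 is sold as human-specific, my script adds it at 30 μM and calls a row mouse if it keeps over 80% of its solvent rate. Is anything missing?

Best answer: That rule will probably fail your good mouse rows. iFSP1 is human-specific in cells, but it can inhibit the purified mouse enzyme. With NADH and resazurin, the IC50 is about 13 μM for mouse and 0.33 μM for human, so 30 μM should leave only about 30% and 1% of their activity. Watching the product appear does not remove that inhibition.

Those values come from one laboratory following NADH consumption, so calibrate on your own instrument.

1. Dispense about 0.01–100 μM iFSP1, as solubility allows, against a verified stock of each enzyme. Hold the substrate concentrations fixed.
2. Subtract blanks, divide by the solvent rate, and fit fraction remaining = 1/[1 + ([I]/IC50)^h], where h is the Hill slope.
3. Program the test dose as √(human IC50 × mouse IC50). Expect about 2 μM, which leaves roughly 14% of human and 86% of mouse activity.
4. Set the software's cutoffs from independent runs carrying both references, and check that their ranges do not overlap.

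Send any row that falls between the ranges for full titration or intact mass measurement.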